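A designer of DNA circuits naturally assumes that a six-base overhang is enough for one strand to displace another at full speed. When the overhang belongs to peptide nucleic acid, a synthetic analogue, displacement is roughly tenfold slower or worse, probably partly because its pairs are harder to break. Numerical rules preserve the properties of their source, and pull predictions for other materials towards it.

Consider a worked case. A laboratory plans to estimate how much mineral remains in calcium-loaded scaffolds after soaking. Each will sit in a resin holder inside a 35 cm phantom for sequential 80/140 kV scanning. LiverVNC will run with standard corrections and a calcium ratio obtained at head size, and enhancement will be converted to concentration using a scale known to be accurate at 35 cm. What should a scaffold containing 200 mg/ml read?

The standard size correction is the counterpart of the DNA rule, and calcium is the analogue to which it is misapplied. Calcium receives iodine's larger adjustment, so its effective dual-energy ratio overshoots. Calculated concentration scales approximately as (true ratio − 1)/(effective ratio − 1), and here the denominator is too large. Expect about 160 mg/ml, with the missing calcium still bright in the virtual non-contrast image. The laboratory could mistake that fifth for dissolved mineral.

This sign follows from a particular fact: the ratio rises with object size in sequential scans. In split-filter scans it falls, and abdominal results can saturate at either end of the scale. The trend must therefore be measured before any bias is predicted. Scan several standards at 20 and 35 cm, and fit low-energy against high-energy HU at each. Then turn off the iodine beam-hardening correction, enter the 35 cm slope, and recalibrate enhancement against concentration at that size.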